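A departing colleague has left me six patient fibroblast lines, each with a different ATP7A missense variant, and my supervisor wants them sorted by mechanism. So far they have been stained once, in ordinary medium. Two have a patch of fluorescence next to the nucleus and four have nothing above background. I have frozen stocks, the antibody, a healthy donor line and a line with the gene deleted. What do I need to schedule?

The four dark lines are where I could most easily go wrong. Calling them degraded assumes that I would see the protein if it were there. Yet at native levels I mostly see ATP7A because it piles up in the trans-Golgi network. A normal amount spread around the cell could look just as empty.

First I will restain all six and both controls with a Golgi marker, once after bathocuproine disulphonate to chelate copper and separately after copper loading. Golgi staining that leaves with copper means regulated trafficking, and staining that stays means trapping. Anything dark both times goes down as unresolved.

Next comes the experiment I must not skip, a Western blot of all unresolved lines with the donor and deletion lysates. A normal band tells me that the variant fails to concentrate at the Golgi. For a line with healthy RNA, that is my bet, though it is based on few cases and the blot may overrule it.

If a band is faint or missing, I will measure the transcript and also sequence RT-PCR products covering the mutated exon. Quantity alone could hide a skipped exon. Only low protein with normal RNA earns the label "possibly unstable". I will grow any such line at 30 °C and 37 °C and load the samples side by side, taking an increase in the cool culture as support for a folding problem.

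Last, I will put the variant cDNAs into yeast lacking Ccc2, confirm that they are expressed and look for growth on iron-limited medium. Since cDNA needs no splicing, rescue will not prove that the patient's cells make a working pump.

In the write-up I will avoid naming vesicles or plasma membrane unless I have done fractionation or surface labelling. None of these categories will tell me an individual patient's outlook or response to copper.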